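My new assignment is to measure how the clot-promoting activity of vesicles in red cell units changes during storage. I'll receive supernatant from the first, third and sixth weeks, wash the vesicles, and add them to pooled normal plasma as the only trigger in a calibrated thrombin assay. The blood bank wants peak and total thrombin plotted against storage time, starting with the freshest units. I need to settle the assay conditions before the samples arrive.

The main thing is to block tissue factor pathway inhibitor (TFPI) in a pool that contains no corn trypsin inhibitor (CTI). That combination gives complete curves with vesicles from frozen plasma of healthy donors and pancreatic cancer patients. It isn't established for vesicles from stored red cells, so I'll treat my first run as a trial.

My reason is what happens with healthy donors' plasma vesicles. The pool's own TFPI damps them so much that most curves haven't returned to baseline after 90 minutes, and lag times above roughly 20 minutes are hard to repeat. Taking away CTI doesn't cure this, and neither does antibody while CTI remains. An unfinished curve has no usable area and its peak comes out too high. If my freshest units are weak and I discard them, I distort the very start of the storage plot.

First I'll make the CTI-free pool in tubes that cause little contact activation; Monovette 0.106 M citrate will do. Next I'll incubate that plasma with inhibitory anti-human TFPI antibody, using the working conditions for one against the C-terminus: 100 µg/mL, 15 minutes, 37°C. I won't add phospholipid, because it reduces or removes differences between groups, and differences between weeks are what I'm after.

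For the plate, I'll mix 70 µL treated plasma with 10 µL washed vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. The plasma-vesicle recipe uses a tenfold concentrate, so I'll start there for every week. Calibrator wells will have the same treated plasma. After warming for 10 minutes at 37°C, I'll add calcium and fluorogenic substrate and read for 90 minutes.

The trial will pair my weakest preparation with antibody-treated plasma lacking vesicles. A finished curve beside a flat blank will be my signal to run the whole storage series.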